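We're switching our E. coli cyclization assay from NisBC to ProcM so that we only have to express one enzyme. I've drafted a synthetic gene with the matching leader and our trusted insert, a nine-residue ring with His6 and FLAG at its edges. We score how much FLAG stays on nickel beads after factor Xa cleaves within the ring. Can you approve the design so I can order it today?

Order a second gene with HA replacing FLAG, and make that your first choice. Changing synthetase reopens the choice of tags, because the enzyme encounters them as part of the core. Promiscuous as ProcM is, it may leave your FLAG insert uncyclized despite the matching leader, whereas the less charged HA can let it work. Express both genes with and without ProcM, and compare the percentage of mock-digested signal that survives digestion. This advice has not been tested widely, so let that pair decide before you draw any conclusion about the enzyme.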